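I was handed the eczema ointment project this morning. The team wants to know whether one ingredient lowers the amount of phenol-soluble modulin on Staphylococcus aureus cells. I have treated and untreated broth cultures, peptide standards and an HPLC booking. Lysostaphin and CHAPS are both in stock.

Breaking the cells sounds thorough, but a cleared lysate can give less of these peptides than a simple wash. They might cling to freed proteins or lipids, though that is unproven. I could mistake uneven losses for an ingredient effect.

I'll therefore vortex intact pellets in 2% CHAPS, centrifuge, and quantify the wash as surface peptide. At equal cell loading, its gel lane should have fewer bands than a lysate's. The evidence for the loss is slim, so I'll extract one split pellet both ways, without labeling the lysate "total".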